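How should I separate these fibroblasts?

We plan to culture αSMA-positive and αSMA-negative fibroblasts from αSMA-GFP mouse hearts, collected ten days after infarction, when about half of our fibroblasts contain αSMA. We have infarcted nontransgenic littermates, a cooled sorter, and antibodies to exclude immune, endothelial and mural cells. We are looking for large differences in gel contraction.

Best answer: Scar autofluorescence is the usual fear, but your injured littermates will show where to put the threshold.

More interesting is that a reporter sort defines one group by absent signal, so any targets it overlooks dilute the comparison. Similarly, cortical neurons missed by a small tracer injection get filed under the wrong projection class.

That requires substantial undercoverage. At day 4 this reporter misses some 80% of αSMA-positive cells, probably through lag, and the dark fraction is no valid comparator. You are harvesting on day 10, however, when over 90% of αSMA-positive cells are green and almost all green cells are genuine. With half your fibroblasts positive, only about 6% of the dark fraction should be myofibroblasts, too few to hide a large difference.

Use the ordinary live sort. Gate viable single fibroblasts, collect GFP-positive and GFP-negative cells, and seed equal numbers.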